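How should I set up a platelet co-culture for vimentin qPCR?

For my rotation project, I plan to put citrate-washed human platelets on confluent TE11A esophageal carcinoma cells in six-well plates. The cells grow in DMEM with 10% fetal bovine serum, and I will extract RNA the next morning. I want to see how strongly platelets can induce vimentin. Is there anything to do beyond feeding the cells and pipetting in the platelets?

Yes, add the calcium chelator EGTA. Platelets do induce vimentin mRNA in ordinary medium, but that setup understates what TE11A cells can do. In your system, 2 mM EGTA strengthens the induction without changing baseline expression. Measure it carefully, because more than 3 mM almost abolishes the response.

Give the cells fresh medium, add EGTA to 2 mM, and immediately add platelets to about 2 × 10⁷/mL. Treat the no-platelet wells with the same EGTA. Leave it in for 18–20 hours, then rinse off the platelets and extract your RNA.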